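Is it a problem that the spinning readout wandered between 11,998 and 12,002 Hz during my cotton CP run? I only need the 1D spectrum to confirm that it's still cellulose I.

No, a variation of 2 Hz either way at 12 kHz is normal regulation. The main peak positions don't depend on spinning speed, and the effect on CP is negligible, so use the spectrum you have. To confirm cellulose I, look at these regions:

1. Crystalline C6 should be near 65 ppm, whereas cellulose II puts it near 63 ppm. A smaller shoulder at 62 to 63 ppm is normal in cotton.

2. C1 should be centred near 105 ppm, without the distinct 107 ppm peak of cellulose II.

3. C4 should show a sharp signal near 89 ppm and a broader one near 84 ppm, although this is less diagnostic.

If everything is offset by the same amount, correct the referencing before comparing.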